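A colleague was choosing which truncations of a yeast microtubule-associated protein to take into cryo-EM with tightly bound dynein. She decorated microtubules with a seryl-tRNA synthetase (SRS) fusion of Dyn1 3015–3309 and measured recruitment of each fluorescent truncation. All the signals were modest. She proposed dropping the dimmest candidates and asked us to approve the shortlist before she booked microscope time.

The shortlist should wait, because it was drawn up against the wrong dynein state. The alignment of the stalk helices sets the domain's conformation, and a four-residue boundary change can switch it. Her fragment acts like the weak 89:82 register and can recruit less partner even when equal amounts sit on the microtubule. She could discard a useful truncation and then image a conformation she never intended to study.

She should join Dyn1 3097–3220 directly to SRS's coiled coil, with no flexible linkers. For truncations that might contact the stalk, she should instead use 3019–3309 (85:82), form a disulfide between K3077C and A3250C, and maintain non-reducing conditions through grid preparation.

Before rescreening, she should measure microtubule affinity. The graft should have a Kd around 1 µM, roughly ninefold tighter than her present fusion. She can then rank truncations by recruitment at equal amounts of bound fusion. Because the graft's conformation is inferred from affinity, she should check her favorite with the whole motor domain, comparing no nucleotide against ATP plus vanadate.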